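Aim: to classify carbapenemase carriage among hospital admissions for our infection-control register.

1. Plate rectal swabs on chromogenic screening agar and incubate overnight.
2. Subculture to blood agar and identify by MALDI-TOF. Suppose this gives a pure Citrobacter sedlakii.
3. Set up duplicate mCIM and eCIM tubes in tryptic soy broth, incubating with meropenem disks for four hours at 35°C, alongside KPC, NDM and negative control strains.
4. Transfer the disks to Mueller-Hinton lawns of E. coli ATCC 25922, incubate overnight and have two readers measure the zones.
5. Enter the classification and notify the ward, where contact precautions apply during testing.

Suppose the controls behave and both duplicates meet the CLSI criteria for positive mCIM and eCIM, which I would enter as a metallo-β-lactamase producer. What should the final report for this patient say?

The species matters to how much these zones can tell you. A mixed culture, weak disks or a reading error are unlikely given the pure subculture, working controls and two readers. Citrobacter also belongs to the Enterobacterales, so applying the CLSI criteria is legitimate. I would accept that this isolate inactivated meropenem and did so less effectively with EDTA present.

Getting from there to a metallo-β-lactamase requires two assumptions: that the organism's native enzymes leave the disk essentially intact, and that EDTA acts only by removing zinc from a carbapenemase. Those generally hold for familiar organisms such as E. coli and Klebsiella pneumoniae. C. sedlakii, however, carries its own chromosomal class A β-lactamase, Sed-1. It is not regarded as a true carbapenemase, but if strongly expressed, even slow turnover could deplete a disk over four hours. EDTA also disturbs the outer membrane and can restrict growth and enzyme production, so it could restore the zone without inhibiting any metalloenzyme.

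Your controls cannot exclude that route because they do not share this isolate's background, and duplicates would simply repeat it. On the other hand, C. sedlakii can acquire genes such as NDM, so the result may well be real and should not be dismissed. I cannot tell which explanation applies, but I am fairly confident that the risk of mislabelling is too high for a definitive register entry. A wrong label could follow the patient through later admissions and lead to cohorting with true carriers.

I would issue an interim report reading, "Citrobacter sedlakii isolated; mCIM and eCIM positive; possible metallo-β-lactamase producer, confirmation pending; continue contact precautions." Before finalising it, confirm the mechanism with a PCR or immunoassay covering NDM, VIM and IMP, referring the isolate for sequencing if that is negative. Enter the patient as carrying a metallo-β-lactamase producer only if that work identifies one.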